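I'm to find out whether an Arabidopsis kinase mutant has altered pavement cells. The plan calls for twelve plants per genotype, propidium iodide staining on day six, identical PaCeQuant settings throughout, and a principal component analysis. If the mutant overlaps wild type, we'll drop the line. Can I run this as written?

My table will contain only cells that the program manages to outline. Any step that passes some objects more readily than others changes the population, however uniformly I apply it. Wound fluid filtered in urea alone looks poor in peptides, probably because many stay stuck to proteins or the filter.

My filter is segmentation, which apparently misses large, highly lobed cells more often. Reduced lobing would still show, but extra lobing could pass for wild type, and I'd drop a useful line.

So a null result needs a sample that the software didn't choose. I'll draw a diagonal across each field and trace every complete, in-focus cell touching it, blind to genotype, aiming for 60–100 cells per genotype in each of three replicates. I'll write "unchanged" only if that sample's confidence interval, with plants as replicates, excludes a meaningful effect.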